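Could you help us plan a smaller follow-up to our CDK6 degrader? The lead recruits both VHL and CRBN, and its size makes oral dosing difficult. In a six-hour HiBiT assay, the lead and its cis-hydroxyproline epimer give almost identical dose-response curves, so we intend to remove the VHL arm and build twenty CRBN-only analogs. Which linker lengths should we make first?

Each of those curves reflects both how much compound gets inside and how well it works there. An epimer that accumulates more can match the lead through CRBN alone, so VHL's contribution is still unresolved.

Before choosing linkers, test the unchanged lead in matched wild-type and VHL-knockout cells. Also measure CRBN tracer displacement for both compounds around six hours, and calculate IC50(live)/IC50(lysed). Equal lysed values with a smaller epimer ratio suggest higher exposure. If knockout alters neither potency nor rate, start trimming. If either suffers, your smaller analogs will have lost activity to recover.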